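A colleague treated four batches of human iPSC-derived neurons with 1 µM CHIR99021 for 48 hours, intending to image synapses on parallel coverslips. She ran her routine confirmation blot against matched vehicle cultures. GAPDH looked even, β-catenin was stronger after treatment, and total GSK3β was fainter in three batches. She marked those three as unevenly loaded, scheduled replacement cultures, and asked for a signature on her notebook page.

Hold off on the replacements, because those three batches may be fine. The decision assumes that an ATP-competitive inhibitor leaves the quantity of its target alone. CHIR99021, however, can deplete GSK3β protein in addition to inhibiting it. This can happen in human neurons, and it occurs in SH-SY5Y cells after 24 hours at 10 µM. Poor loading, poor transfer or degradation would tend to weaken the bands together. Her even GAPDH and stronger β-catenin point toward a drug response.

She should first reassess loading from GAPDH or a total-protein stain, leaving GSK3β out of that judgment entirely. This is the correction that matters most.

Next, she should quantify β-catenin, total GSK3β and, if she probes it, phospho-Ser9. Each band is divided by its lane's loading control, and each treated value is then divided by its matched vehicle value. A batch qualifies when β-catenin goes up and loading is similar. Her protocol should say explicitly that total GSK3β is allowed to decline.

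Phospho-Ser9 belongs in the record but has no bearing on acceptance, because the compound works without it. Any phospho/total ratio needs both underlying values next to it. Losing total protein pushes that ratio upward even when the phospho band has not changed.

To define a sufficient β-catenin increase, she needs several independent pilot batches at 1 µM for 48 hours, preferably with AXIN2 induction or a Wnt reporter confirming the response. The cutoff should exceed the variation between vehicle replicates. She should then verify that it accepts confirmed batches and rejects comparisons between vehicle cultures, and rescore all four batches.

The fourth batch should not be penalized for keeping its GSK3β. The decline is not universal, and there is no established size to expect. If it proves reproducible in her neurons, she can cite it as additional support.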